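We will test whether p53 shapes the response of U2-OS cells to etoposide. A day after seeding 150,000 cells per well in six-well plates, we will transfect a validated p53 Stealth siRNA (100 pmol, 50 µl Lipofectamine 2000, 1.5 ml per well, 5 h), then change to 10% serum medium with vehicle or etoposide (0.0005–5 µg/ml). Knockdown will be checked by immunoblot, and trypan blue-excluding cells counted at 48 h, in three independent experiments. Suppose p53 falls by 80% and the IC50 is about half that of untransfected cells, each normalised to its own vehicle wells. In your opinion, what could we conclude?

The final number is a count of intact cells, so I'll follow those cells. They start alike, but one arm then spends five hours in 50 µl of Lipofectamine 2000. The usual amount for 100 pmol of siRNA in this format is about 5 µl. At ten times that, I expect substantial membrane damage and detachment, with the lost cells discarded at the medium change. Etoposide therefore meets sparse, stressed survivors in one arm and a healthy, denser culture in the other.

Over the next 48 hours, cells can divide, arrest or die. Arrested cells still exclude trypan blue, while disintegrated or washed-away cells go unrecorded, so a low count cannot distinguish arrest from killing. The blot also samples survivors. It confirms that p53 fell without showing why sensitivity changed.

Would normalising to vehicle rescue the comparison? It removes cell loss from transfection alone, but leaves any effect of lipid injury, lower density or the duplex on the response to etoposide. Those effects need only shift the IC50 twofold, which is quite plausible at this lipid dose.

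I could conclude only that the whole transfection treatment increased apparent etoposide sensitivity. The shift cannot yet be assigned to p53. I would check whether 50 µl is a typo, titrate around 5 µl, and compare against an identically transfected non-targeting Stealth duplex, with lipid-only wells alongside. A shift that persists against that duplex and recurs with a second p53 siRNA would support a role for p53.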